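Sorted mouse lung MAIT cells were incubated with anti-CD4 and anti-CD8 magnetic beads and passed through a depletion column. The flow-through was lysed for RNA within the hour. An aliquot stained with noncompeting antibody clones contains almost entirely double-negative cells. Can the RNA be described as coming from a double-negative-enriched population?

A subset's final count equals its starting count, times the fraction escaping removal, times its subsequent expansion, provided cells keep their phenotype.

When MAIT cells expand for weeks in Rag2−/−γC−/− mice, target expression alone cannot predict that count. Brief, early anti-CD4 and anti-CD8 treatment leaves their eventual subset split largely unchanged.

Here, lysis within the hour fixes expansion at one, so composition depends simply on what passed through the column. Label the RNA as double-negative-enriched, and report purity as double-negative MAIT cells divided by all live cells in the aliquot.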